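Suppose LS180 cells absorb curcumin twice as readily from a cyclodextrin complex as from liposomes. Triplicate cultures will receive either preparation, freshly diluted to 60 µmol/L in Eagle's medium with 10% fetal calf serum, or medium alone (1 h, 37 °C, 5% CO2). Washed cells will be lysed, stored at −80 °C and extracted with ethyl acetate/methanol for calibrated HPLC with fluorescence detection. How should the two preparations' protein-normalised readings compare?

Washing removes extracellular curcumin, and solvent extraction frees what remains from cells and carrier alike, so calibrated HPLC measures the same molecule for both preparations. Dividing by protein corrects for differences in cell mass.

Could unequal breakdown in the warm medium skew the comparison? Curcumin decays within minutes in protein-free buffer near physiological pH, but binding to proteins in 10% serum extends its lifetime to hours, and both carriers protect it further. Losses over one hour should be modest, and the difference between them far too small to erase a twofold effect.

The cyclodextrin cultures should therefore contain about twice as much curcumin per milligram of protein as the liposome cultures, with essentially none in the medium-only controls.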